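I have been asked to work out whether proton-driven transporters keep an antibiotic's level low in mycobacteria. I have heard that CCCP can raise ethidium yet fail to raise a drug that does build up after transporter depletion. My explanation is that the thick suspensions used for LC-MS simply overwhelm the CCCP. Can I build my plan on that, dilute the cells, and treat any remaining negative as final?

Those conflicting readings come from quite different assays. The drug measurement involves roughly forty times the cell density, longer exposure, washes and an engineered strain. CCCP may fail under those conditions, but substrates may also differ in their sensitivity to the proton gradient. My explanation is only a possibility, so I cannot count on dilution. The mismatch is known for linezolid and MAB_2303 in Mycobacterium abscessus, which gives me reason to check my own system.

I will divide one culture and read both ethidium and antibiotic, with and without CCCP, using the drug assay's density, medium and timing. Should ethidium stay flat, I will try fewer cells or a CCCP titration. An unchanged antibiotic level goes into my notes only as "no detectable CCCP effect".

Genetics offers a workable next step, though it is not shown to identify efflux more accurately and cannot prove pumping. I will keep the proton-driven candidates, deplete each by inducible CRISPR interference for 18–24 hours, and measure whether the antibiotic rises and then falls again with guide-resistant complementation.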